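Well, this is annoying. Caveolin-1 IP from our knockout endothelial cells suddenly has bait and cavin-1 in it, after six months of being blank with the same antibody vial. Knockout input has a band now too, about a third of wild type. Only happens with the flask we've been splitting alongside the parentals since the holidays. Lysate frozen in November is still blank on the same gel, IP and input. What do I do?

That flask has almost certainly picked up parental cells. The blank November lysate clears the antibody, and the band in the input puts the problem upstream of the IP. Cavin-1 is just following its normal partner.

Retire the flask and thaw a knockout vial frozen before the holidays. Before discarding anything, save a pellet and seed a coverslip.

- Stain for caveolin-1 alongside parentals and early knockouts. A mixture should show fully bright cells among negative ones, perhaps around a third. Uniform weak staining would suggest re-expression instead.
- Sequence across the edit in all three. An intact wild-type allele supports contamination, while an in-frame indel suggests that a rare expressing subclone has expanded. If the knockout began as a pool, leftover unedited cells could also have taken over. STR profiling won't separate a knockout from its own parent.

Confirm that the fresh thaw is blank by blot, then bank plenty of vials. If no clean stock exists, single-cell clone and genotype, or remake the knockout if these cells clone poorly.

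Flag every experiment that used this flask since the holidays, along with any vials frozen from it. Blotting saved lysates will help date the problem and show what needs repeating. From now on, give each line its own medium bottle, and have only one in the hood at a time.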